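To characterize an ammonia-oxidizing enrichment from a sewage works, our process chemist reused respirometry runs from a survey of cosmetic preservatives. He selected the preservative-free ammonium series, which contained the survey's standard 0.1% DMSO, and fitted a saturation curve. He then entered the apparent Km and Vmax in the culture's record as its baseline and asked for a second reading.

This baseline remains unverified. In pure cultures, 0.1% DMSO can shrink both constants by approximately 10% to a third without impairing growth, with Nitrosospira multiformis seemingly more sensitive than Nitrosomonas europaea. Findings vary and may not transfer to enrichments, so he must test directly.

He should split four independent washed batches, run full ammonium curves with and without DMSO, and record the solvent-free constants as the baseline. The survey runs count only if the 95% intervals for the paired Km and Vmax ratios both fall within a tolerance chosen in advance.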